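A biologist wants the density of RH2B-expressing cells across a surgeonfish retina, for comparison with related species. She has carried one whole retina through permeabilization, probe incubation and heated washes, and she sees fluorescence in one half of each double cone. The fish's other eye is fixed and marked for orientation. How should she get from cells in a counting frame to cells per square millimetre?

The permeabilization and heated washes matter, because a cone must survive them to be counted.

Let P be the true local density of pairs, m the positive members per pair, and A the frame area. If a fraction s of cells remains attached and a fraction q of those labels, the expected count, ignoring shrinkage, is N = A × P × m × s × q.

Thus N/A falls short of the desired density, Pm, by the factor sq. More frames merely estimate the wrong quantity more precisely. Because sq can vary with position, the peak can also move. Cell loss is a likely rather than proven explanation for such shortfalls, and no general value of s is known.

However, m can be read from intact, well-labelled patches, while P can be measured without a probe. So confirm against brightfield that m = 1 in all regions, then count pairs by morphology in the other retina, unhybridized. With n pairs in a frame, RH2B density is n/A.

Dividing labelled density by this value in matching regions estimates sq, although shrinkage can inflate that ratio.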